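A veterinary researcher would naturally assume that healthy-looking horse skin injected with saline is undamaged. Yet the preceding shave and scrub can leave microscopic ulcers lasting days, against which an irritating formulation seems harmless. Untouched skin exposes the problem. Any procedure shared with the controls can hide an effect by producing it in them.

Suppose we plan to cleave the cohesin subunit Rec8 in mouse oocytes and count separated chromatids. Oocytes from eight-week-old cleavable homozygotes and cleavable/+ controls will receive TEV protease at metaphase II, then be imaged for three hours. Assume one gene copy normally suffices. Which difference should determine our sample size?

Both groups undergo a destructive step, so their difference omits any harm they share.

| Horse skin | Oocytes |
|---|---|
| Scrubbed saline site | Injected heterozygote |
| Preparation injury | Cutting of some installed cohesin |
| Untouched skin | Oocyte without protease |

If heterozygotes lose cohesion, we will underestimate the effect and plan around the wrong number.

In flies, destroying one allele's cohesin can destabilise the assembled synaptonemal complex despite haplosufficiency, giving roughly half the full effect. The mechanism is uncertain and other labs' results vary, so mice need their own check. Pilot both genotypes with and without protease, treating cleaved heterozygotes as a partial-loss group. Include protease-injected wild types to test toxicity. Base the sample size on homozygotes with protease versus homozygotes without it.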